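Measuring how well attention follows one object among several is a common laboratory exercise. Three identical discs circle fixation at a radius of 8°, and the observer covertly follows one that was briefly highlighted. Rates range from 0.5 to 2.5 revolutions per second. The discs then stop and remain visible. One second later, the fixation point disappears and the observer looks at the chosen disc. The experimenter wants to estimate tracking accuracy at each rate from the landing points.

The usual practice is to choose rates around the attentional limit of about 2 rev/s, which fails when saccades must locate a target that is still revolving. Those saccades fall short, and holding amplitude near 85% of the radius requires speeds of about 20°/s or less.

Here the discs have stopped before the response. The saccade has a visible, stationary goal, and identifying that goal is all the experimenter needs. Keep the full range of rates, assign each landing to the nearest disc, and plot the proportion correct against rate as usual.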